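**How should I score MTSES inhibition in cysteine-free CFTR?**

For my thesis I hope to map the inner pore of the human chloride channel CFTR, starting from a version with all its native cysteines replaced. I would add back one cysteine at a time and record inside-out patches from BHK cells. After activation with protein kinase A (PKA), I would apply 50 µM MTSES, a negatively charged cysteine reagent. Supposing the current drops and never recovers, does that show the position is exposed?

**Best answer**

It counts only if your starting construct behaves clearly differently. In inside-out HeLa patches, 50 µM MTSES strongly and irreversibly inhibits another construct, C832A-CFTR, which has no engineered cysteine. Native cysteines are the probable reason, but some other component of the patch has not been excluded, so removing them is no guarantee. If your preparation shares the effect, buried positions will appear exposed.

Labs have had mixed results here, so try your cysteine-free parent first. Expose the cytoplasmic face of a few patches to 50 µM MTSES or vehicle, some before PKA and some afterwards, and wash out. Maintain 1 mM ATP and correct for leak.

If MTSES matches vehicle, use it. If it has a modest effect, compare each mutant's fractional change with that effect. If it inhibits strongly, change the background or reagent. Provided you don't need the negative charge, positively charged MTSET is the first thing to try, after the same parent test. Score a position only when it clearly departs from the parent under identical treatment.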